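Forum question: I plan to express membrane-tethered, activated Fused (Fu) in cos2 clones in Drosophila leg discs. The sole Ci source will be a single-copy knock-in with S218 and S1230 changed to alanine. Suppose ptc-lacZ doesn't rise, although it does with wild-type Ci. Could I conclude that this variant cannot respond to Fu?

Best answer: You would be judging a mutant's ability in cells that also lack one of its partners. An intact protein may cope without a partner that the mutant needs, so a successful wild-type control doesn't validate the background for both.

Your variant lacks Fu sites, and Cos2 probably helps Fu work through an incomplete set. You could therefore call a responsive protein unresponsive.

In wing discs without Cos2, Fu strongly stimulates intact Ci, yet fails to stimulate variants missing a site cluster and often inhibits them, for unknown reasons. In legs this is only a suspicion. To check it, compare smo clones with smo cos2 clones, each with and without activated Fu, and test for changes in either direction. A rise only with Cos2 would show a Cos2-dependent response. If both stay flat, compare the anterior-posterior border with and without Fu kinase activity before drawing your conclusion.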